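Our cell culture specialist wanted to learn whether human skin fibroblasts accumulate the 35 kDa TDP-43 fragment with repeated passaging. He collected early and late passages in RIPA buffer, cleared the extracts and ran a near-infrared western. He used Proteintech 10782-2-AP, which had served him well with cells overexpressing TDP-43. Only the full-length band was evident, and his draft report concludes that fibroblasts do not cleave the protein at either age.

The conclusion needs an antibody shown to detect basal fragment. Success with overexpressed protein does not establish that sensitivity, and neither does an immunogen overlapping the fragment. This polyclonal can give a convincing 43 kDa band while leaving the smaller species unseen.

I recommend trying the mouse monoclonal Abcam ab57105. The preference comes from limited work in neural cells, and results elsewhere are inconsistent, so he should test both antibodies on duplicate fibroblast lanes. He can use a 4–12% gel, wet transfer to PVDF, overnight primary at 1:1,000 and 4°C, and species-matched secondaries. The fragment may appear only in an overexposed view.

A candidate band should weaken after TDP-43 knockdown. Staurosporine should strengthen it if caspases produce it, but it must also be measurable in untreated cells. He can then normalise its unsaturated, background-corrected signal to both a loading control and full-length protein, and compare late with early passages. If neither antibody reveals it, the report should say that soluble fragment was not detected, leaving cleavage an open question.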